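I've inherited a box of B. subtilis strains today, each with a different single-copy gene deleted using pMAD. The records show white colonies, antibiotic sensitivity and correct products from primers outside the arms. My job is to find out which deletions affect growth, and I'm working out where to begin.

What do these records actually tell me? The flanking products describe the native loci, and the plates describe vector markers. Nothing asks whether each gene is gone from the entire genome. A clone can gain a copy elsewhere during construction, so single-copy parents don't reassure me. If that copy were expressed, I might record normal growth and wrongly dismiss the gene.

I'll therefore order a primer pair wholly inside each deleted region, keeping away from the arms, leftover coding ends and sequence shared with paralogs. After colony purification, I'll run each pair on the candidate, its parent and water. I'll also amplify an unrelated locus from the same candidate DNA, because a bad preparation would otherwise look like success. Backbone PCR is missing from the records, so I'll add it.

I want no internal product, with every control behaving. A band means restreaking and testing fresh DNA, then discarding the clone if it remains positive. The evidence for displaced copies is slight, and I have no reason to assume most strains will fail. Still, growth measurements wait until they pass.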